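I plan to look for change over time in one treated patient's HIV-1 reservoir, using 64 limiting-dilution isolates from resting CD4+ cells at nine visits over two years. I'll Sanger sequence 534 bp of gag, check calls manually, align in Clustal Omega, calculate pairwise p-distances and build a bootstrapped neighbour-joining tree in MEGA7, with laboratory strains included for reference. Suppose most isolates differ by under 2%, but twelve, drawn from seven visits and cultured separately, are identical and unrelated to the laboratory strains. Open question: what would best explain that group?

Your traces report the majority sequence of 534 bases in each culture, so identity could reflect a shared cell ancestor, shared contamination or too little resolution. Neighbour joining cannot create it. Tree methods may rearrange weakly supported branches, but these twelve have zero distance in the alignment itself.

Contamination would have to recur across separate cultures from seven visits while sparing the other isolates. The laboratory references exclude the usual stocks. Carryover of a patient amplicon remains possible but is unlikely if the negative controls are clean and the matches do not track PCR batches.

Resolution deserves more attention, since distinct viruses can share a short stretch of gag. Without any expanded clone, and with typical distances of roughly 1%, or five bases, you would expect scattered matching pairs more readily than twelve identical isolates out of 64. A large group would be less surprising if the other sequences mostly sat only a base or two away, as after very early treatment. Ongoing replication fits poorly, because it should generate accumulating variants.

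The best explanation is a clonally expanded infected CD4+ T cell, whose descendants carry the same replication-competent provirus, copied faithfully during cell division. It accounts for about 19% of your isolates and persists across visits. Describe it as a probable clone, and sequence env or near-full-length genomes to check that all twelve belong together. A shared integration site would prove it. Its persistence does not indicate viral evolution, and the twelve should not count as independent lineages when you test for change.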